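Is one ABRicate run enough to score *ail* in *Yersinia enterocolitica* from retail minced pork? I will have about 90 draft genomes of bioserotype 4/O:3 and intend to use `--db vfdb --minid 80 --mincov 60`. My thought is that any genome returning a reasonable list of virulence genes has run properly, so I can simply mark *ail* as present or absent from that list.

No, a reasonable list is exactly what you get when this search misses *ail*. It loses that gene across whole collections of carriers and keeps reporting others. Biotype 4 is among those affected at your cutoffs with one VFDB version, and I wouldn't bank on a different version fixing it.

Run Bakta on the drafts, then script the extraction of *ail* from its output. Doing this with version 1.10.1 brings back carriers that ABRicate skips.

If you'd rather have a single run, test it first on independently confirmed 4/O:3 carriers and a non-carrier, changing nothing. Don't borrow *Y. pseudotuberculosis*, which in practice comes up positive regardless. When all carriers show *ail* and the non-carrier doesn't, you can keep the search for that lineage. When a carrier shows *ystA* but no *ail*, your negatives are undetermined and you need annotation. Anything else means debugging the run.

Publish your method, versions, thresholds and control results. Keep any strong, full-length hits, and unless those controls pass, annotate before marking a pork isolate negative.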